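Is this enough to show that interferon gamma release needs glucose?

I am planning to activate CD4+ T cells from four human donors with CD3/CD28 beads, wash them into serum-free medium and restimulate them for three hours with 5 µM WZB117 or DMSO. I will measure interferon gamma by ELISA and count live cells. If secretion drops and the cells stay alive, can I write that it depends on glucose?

Picking a gentle dose and checking survival is the usual approach, but it assumes that the cells keep respiring normally. In short, serum-free assays of cells like yours, WZB117 cuts oxygen consumption at just 1 µM, and glycolysis is not completely blocked until 100 µM. Your ELISA signal could fall because respiration did.

Not every lab gets the same result, so check your donors' cells on a flux analyser:

1. Put them in flux medium containing 1 mM glutamine, leaving out glucose, serum and bicarbonate. Read the baseline oxygen consumption rate (OCR) and extracellular acidification rate (ECAR).
2. Give separate wells DMSO or WZB117 at 1, 5, 12.5, 25, 50 and 100 µM. Keep reading for 24 minutes.
3. Add glucose to 1 g/L and follow the rise in ECAR.
4. Add 2-deoxyglucose to 4.5 g/L to verify that the rise came from glycolysis.
5. Compare each dose with DMSO at the same time points, and check viability.

Pay most attention to OCR between the drug and glucose injections. With no glucose to import, a drop there cannot come from blocking import. Later readings are less straightforward, because glucose itself lowers OCR, so a selective blocker would leave treated wells above the DMSO wells.

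You want a dose that removes most of the ECAR rise, keeps the cells alive, and gives an OCR equal to DMSO before glucose and at least as high afterwards. Even that does not exclude other off-target effects. A dose that leaves the rise intact cannot test a need for glycolysis. Repeat the comparison under your three-hour restimulation conditions, and put any substitute drug through it too.

There may be no such dose. If OCR fails either comparison, leave the glucose claim out until you have independent support, and try removing and restoring glucose as your first test.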